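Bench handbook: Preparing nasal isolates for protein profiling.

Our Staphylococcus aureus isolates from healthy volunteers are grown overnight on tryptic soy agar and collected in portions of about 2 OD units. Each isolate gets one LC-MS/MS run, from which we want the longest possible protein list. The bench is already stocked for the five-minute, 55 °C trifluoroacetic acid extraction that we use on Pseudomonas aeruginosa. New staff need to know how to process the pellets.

Bead-beat these isolates, because the acid extraction can sacrifice around two thirds of identifiable peptides.

1. Suspend each pellet in 500 µL of 2% SDS and denature at 95 °C for 10 minutes.
2. Break cells with 0.1 mm silica beads at 6.5 m/s, using three 45-second bursts with 90-second rests.
3. Clarify, then remove SDS by SP3 cleanup to permit digestion.
4. Judge lysis by peptide identifications, since killing and protein yield can mislead. Evidence across strains is thin, so compare both methods on one split culture before substituting acid.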